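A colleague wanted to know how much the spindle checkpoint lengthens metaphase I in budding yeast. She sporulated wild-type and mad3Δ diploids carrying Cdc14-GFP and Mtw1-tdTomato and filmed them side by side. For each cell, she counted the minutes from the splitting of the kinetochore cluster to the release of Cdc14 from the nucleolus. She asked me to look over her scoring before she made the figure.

Her scoring is sound. Cdc14 becomes misleading in mad1Δ and mad2Δ cells, which often release it before their kinetochores split. Those mutants need anaphase I scored by bulk Rec8 loss, with their slower approach to metaphase timed separately. Her mutant, however, is mad3Δ. In that strain, as in wild type, release reliably follows splitting and remains a reasonable marker of anaphase I. I told her to go ahead with the movies she has, subtract splitting time from release time in each cell, and compare the two distributions as planned.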